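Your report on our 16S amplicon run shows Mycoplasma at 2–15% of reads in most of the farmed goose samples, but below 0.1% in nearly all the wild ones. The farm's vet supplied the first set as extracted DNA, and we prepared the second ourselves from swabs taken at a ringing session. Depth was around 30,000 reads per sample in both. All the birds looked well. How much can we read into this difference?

You can say that the two sets of DNA differ, but not yet that farmed geese carry more Mycoplasma. Farm status is completely confounded with sampling and extraction. Mycoplasmas are common in healthy domestic geese, but healthy wild geese often carry them too, and methods alone could produce a gap this large.

The biggest question is body site. Wild geese carry mycoplasmas mainly in the cloaca, so if you swabbed throats, you could have missed most carriers. If you swabbed cloacas, gut bacteria in a faeces-laden sample can still swamp the signal, whereas a farm sample from the phallus or cloacal lining can be rich in Mycoplasma. Ask the vet what was sampled, how it was stored and extracted, and whether it was pooled or cultured first. Age and season matter too.

Extraction comes next. Mycoplasmas have no cell wall and lyse easily, so a gentle method inflates their share relative to bead beating. Pelleting swab fluid at low speed can also lose them. Contamination of the farm batch is less likely, but one identical sequence variant throughout would justify checking the vet's blanks, although a shared flock strain can look the same.

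Depth is adequate. However, 0.1% is only 30 reads, and a handful could be spillover from the farm samples on a shared run. Compare those counts with the negative controls, and don't treat them as proof of either carriage or absence.

I'd first look at the rest of each community, since gut anaerobes in one set and airway bacteria in the other would suggest different sites. Then run Mycoplasma and total 16S qPCRs on the existing DNA, to see whether the gap reflects more Mycoplasma or just fewer other bacteria. That won't remove the sampling bias, though.

To settle it, swab the cloacal lining in perhaps 20 to 30 birds per group, ideally across several flocks, and extract them together with blanks and a mock community. If you can't resample, report the difference as preliminary and state the confounding. These reads alone don't indicate disease, and identifying a pathogen such as M. anserisalpingitidis would need a species-specific PCR.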